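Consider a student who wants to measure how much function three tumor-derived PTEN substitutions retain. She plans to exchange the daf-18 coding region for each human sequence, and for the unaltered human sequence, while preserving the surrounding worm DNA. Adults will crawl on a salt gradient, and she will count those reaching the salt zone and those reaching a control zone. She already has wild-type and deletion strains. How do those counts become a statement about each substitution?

With A animals at the salt and B at the control, a plate yields I = (A−B)/(A+B). As a simple model, write its expected value as I₀ + f(p × a), where I₀ is the null index, p is protein abundance, a is activity per molecule, and f rises from zero.

A null-like score can therefore reflect small p or small a. Sequencing and RT-PCR measure neither. It follows that a transcribed PTEN insert between the daf-18 promoter and 3′ UTR can look null without the protein being incompatible. That design is indeed prone to fail, although low p remains an unproven cause.

To learn about substitutions, she first needs I(reference) − I₀ to be well above plate variation. She should therefore use the arrangement that rescues: native promoter, GFP::T2A, PTEN with stop codon, unc-54 3′ UTR, and the selection cassette retained downstream. The separate contributions are unknown, so she should keep every part and confirm rescue against same-day wild type and a matched null.

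With that layout fixed, I(variant) − I(reference) reflects the substitution. G129E, which lacks lipid phosphatase activity, should fall near I₀.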